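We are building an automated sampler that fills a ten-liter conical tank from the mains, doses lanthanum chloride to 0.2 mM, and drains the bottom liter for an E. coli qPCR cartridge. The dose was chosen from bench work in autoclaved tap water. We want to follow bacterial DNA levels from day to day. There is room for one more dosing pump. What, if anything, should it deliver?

Most people would reach for acid or base to hold the pH steady, but tuning it between 7 and 9 will not solve the likely problem. A lanthanum dose that works in autoclaved water may collect no extra bacteria from fresh mains water, possibly because alkalinity is too low.

Use that pump for sodium bicarbonate. Deliver 16.8 g per ten-liter fill, making 20 mM, and mix it in before the lanthanum. Start with 20 minutes of agitation and 60 of settling, then homogenize the drained liter.

The recipe has only limited support, at one-liter scale, so verify it in your tank. Run replicate fills of untreated mains water with 10⁶-10⁷ CFU of E. coli per liter and 0, 10 or 20 mM bicarbonate. Measure DNA concentration in the drained liter (D) and the other nine liters (S). Provided both are positive, percent capture is 100 × D / (D + 9S). Look for over 60%, as 10% indicates no enrichment. Recheck for every new species, and choose ultrafiltration if the tank falls short.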